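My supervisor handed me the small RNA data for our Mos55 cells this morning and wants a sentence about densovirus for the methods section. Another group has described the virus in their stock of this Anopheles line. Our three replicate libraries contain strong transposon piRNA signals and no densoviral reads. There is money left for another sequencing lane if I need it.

My first thought was to buy the lane, but what would another zero tell me? These libraries contain what the silencing machinery has processed. A stock can carry densovirus and yield no viral small RNAs while a sister stock yields them abundantly. The evidence for that is sparse, yet it means all three replicates could be accurate and our cells still infected. The other group's report gives me reason for suspicion without settling anything about our flasks.

I will spend the money on primers instead. I need random-primed cDNA from our total RNA, then PCR for two viral targets and ribosomal protein S7, alongside positive and blank reactions. Since viral DNA may carry over, I will compare untreated, DNase-treated and RNase-treated aliquots. Bands surviving DNase and depending on reverse transcription mean transcripts, and bands surviving RNase mean DNA.

If both targets are confirmed, I will describe the cells as infected, with no detectable small RNA response. If neither amplifies and the controls work, I will write "virus not detected." Meanwhile, the draft says "undetermined."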